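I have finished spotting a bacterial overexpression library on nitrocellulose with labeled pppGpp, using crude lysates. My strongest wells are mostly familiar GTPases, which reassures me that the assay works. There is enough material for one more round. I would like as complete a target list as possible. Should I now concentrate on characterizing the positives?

Those GTPases at the top of your ranking are helping to set your cutoff. They inflate the plate's standard deviation, while host GTP-binding proteins probably add signal everywhere. A selective binder could be sitting among your negatives, where work on the positives will never find it.

Use your remaining round on all wells, adding 100 µM unlabeled GTP and changing nothing else. At a shared site, the probe's apparent Kd grows by a factor of 1 + [GTP]/Kd(GTP), so GTP binders should fade while selective ones persist. This rationale is plausible but has not been tested separately. Check beforehand that GTP lowers empty-vector and GTPase signals while a known selective binder remains distinct, and titrate if necessary.

Within each plate and round, omit controls and flag fractions bound more than 2.5 standard deviations above the mean. Pool both lists and examine the raw values. Hits that emerge or persist may be selective, whereas those that disappear probably bind GTP too and may still be real targets. Settle each case with purified-protein titrations and unlabeled competitors.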